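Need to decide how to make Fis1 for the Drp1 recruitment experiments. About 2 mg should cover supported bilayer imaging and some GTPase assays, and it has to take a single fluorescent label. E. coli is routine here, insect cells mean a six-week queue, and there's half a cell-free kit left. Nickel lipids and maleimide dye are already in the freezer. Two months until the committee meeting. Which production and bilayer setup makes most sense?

Make the Fis1 cytosolic domain in E. coli and tether it to your nickel lipids. For human Fis1, use roughly residues 1 to 122, replacing the transmembrane segment with a His10 tag to give native orientation and stable attachment. One or two litres, induced with 0.3 mM IPTG overnight at 18°C, should comfortably supply 2 mg after nickel purification and gel filtration.

Replace the native cysteine and add one just before the tag, leaving the regulatory N-terminal arm untouched. Reduce, desalt and label with a fivefold dye excess at pH 7.2 for two hours, then remove free dye.

Form bilayers from DOPC with 2 to 5% nickel lipid on freshly cleaned glass, confirm fluidity by FRAP, add 50 to 200 nM Fis1 and wash. Use matching liposomes for GTPase assays. Avoid EDTA and DTT, and remove any His tag from Drp1 or it will bind directly. Add cardiolipin only with Fis1-free controls, since it recruits Drp1 itself.

Human Fis1 binds Drp1 weakly, so make tethered Mff alongside it to show that your Drp1 and bilayers work. Yeast Fis1 needs the adaptor Mdv1 or Caf4.

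You should be imaging by week four. If Mff recruits Drp1 and Fis1 doesn't, that may be real, but a tether may not replace everything the native anchor does. Before ruling out recruitment, purify full-length Fis1 from E. coli in detergent, confirm by intact mass that its tail hasn't been clipped, and reconstitute it. Half a cell-free kit suits only a pilot, and insect cells would leave too little time.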